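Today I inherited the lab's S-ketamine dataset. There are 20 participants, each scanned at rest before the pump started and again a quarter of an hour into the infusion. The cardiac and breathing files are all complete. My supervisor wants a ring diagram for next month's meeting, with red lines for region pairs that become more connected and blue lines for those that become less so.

Ordinarily I would regress out motion, tissue and physiology, but drug-related spatial artefacts can survive that and masquerade as connections. My ring could be mostly red that way and mostly blue after removing noise found by independent component analysis (ICA). So I will draw it both ways.

I also need a tissue-and-motion model padded with phase-randomised ICA and physiological regressors, each at |r| < 0.1 with its source. If that turns blue too, I will suspect regressor count. Otherwise ICA plus physiology leads, with the alternatives beside it, since ICA might erase real signal.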